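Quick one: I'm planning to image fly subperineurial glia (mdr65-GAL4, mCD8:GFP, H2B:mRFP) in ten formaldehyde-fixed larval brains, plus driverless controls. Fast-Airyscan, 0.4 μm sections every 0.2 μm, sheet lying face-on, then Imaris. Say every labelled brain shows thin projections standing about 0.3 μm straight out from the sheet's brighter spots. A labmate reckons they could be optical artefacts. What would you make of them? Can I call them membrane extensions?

I'll follow the GFP from the cell to the rendering. mCD8:GFP reaches the plasma membrane, but some remains in secretory compartments or enters endosomes. A bright spot could therefore be a vesicle, a fold or overlapping membrane. Fixation could add blebs, although I'd expect those to be rounded and variable, so they are a weaker explanation for uniform thin spikes.

Next, the light passes through the microscope. Because the sheet lies face-on, anything standing straight out runs along the optical axis, where resolution is worst. Fast-Airyscan gives roughly 0.15 μm laterally but 0.4–0.6 μm axially, often worse in tissue. Every small bright spot becomes a narrow upright spindle, reaching roughly 0.2–0.3 μm either side of its centre. That is already the size, shape and direction of these projections. Stepping every 0.2 μm samples the blur without removing it, and the whole feature spans only one or two steps. Refractive mismatch can make it lopsided, so even a one-sided spike isn't persuasive.

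Finally, Imaris discards whatever falls below a display or surface threshold. Bright spots stay above it farther along z than the dim sheet does, so brightness turns into apparent height. This would recur in all ten brains. Driverless controls lack the GFP spots that generate it, and the nuclear label says nothing about membrane shape.

I think your labmate is probably right: these are most likely axially blurred bright spots, and I wouldn't call them membrane extensions. I'd report GFP-enriched puncta. To test for real extensions, image the sheet edge-on at the side of the brain, where 0.3 μm falls in the better-resolved lateral plane, and compare with sub-resolution beads processed identically. Real projections will stay perpendicular to the sheet, while blur will stay along z. Electron microscopy would settle any remaining doubt.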